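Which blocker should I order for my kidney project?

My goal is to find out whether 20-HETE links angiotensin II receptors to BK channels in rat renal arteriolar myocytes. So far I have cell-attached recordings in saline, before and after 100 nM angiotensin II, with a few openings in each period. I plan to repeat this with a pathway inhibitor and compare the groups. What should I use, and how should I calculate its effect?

Use 17-ODYA, but first change the assay so that you have a visible response to block. Resting BK activity is tiny, and angiotensin raises calcium, which opposes any inhibition. Your groups could look identical even if 20-HETE matters greatly.

The essential change is to hold calcium high with ionomycin before angiotensin arrives. That increases activity and forestalls a further calcium rise. Removing calcium might disable cytosolic phospholipase A2, which supplies the precursor of 20-HETE, though this is inferred from the enzyme's requirements.

1. Make a bath of (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. For pipettes, use 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Bring both to pH 7.4.
2. Seal at room temperature and record a baseline with the pipette at 0 mV.
3. Apply 1 µM ionomycin and record a stable plateau.
4. Add 100 nM angiotensin II in continued ionomycin. Try three to five minutes per period, extending until consecutive segments agree.
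5. Compute NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is the duration. Inhibition is 1 − NPo(angiotensin plus ionomycin)/NPo(ionomycin).
6. In separate cells, add 10 µM 17-ODYA before angiotensin. Use each cell's blocker-plus-ionomycin plateau as its denominator, since blockers can shift activity. Test the receptor with 1 µM losartan and phospholipase A2 with 20 µM AACOCF3 in the same way.
7. Include angiotensin-only cells for comparison and ionomycin-plus-vehicle cells for rundown. Confirm by imaging that angiotensin adds no calcium rise, and watch unitary amplitude for shifts in the unclamped membrane potential.

If 20-HETE carries the signal, 17-ODYA should prevent most of the inhibition. Evidence for this approach is limited, so establish the unblocked response in your own cells first. Its size at imposed high calcium won't tell you its size in a working arteriole.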